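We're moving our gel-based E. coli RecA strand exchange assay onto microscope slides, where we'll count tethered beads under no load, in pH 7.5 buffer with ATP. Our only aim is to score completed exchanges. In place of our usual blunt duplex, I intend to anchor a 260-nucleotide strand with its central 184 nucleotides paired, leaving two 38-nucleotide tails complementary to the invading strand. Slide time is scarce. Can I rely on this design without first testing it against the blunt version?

Yes. The advantage of tails is established for your conditions, namely E. coli RecA, a target a few hundred nucleotides long and no applied force. Expect stable tethers from roughly 10–20% of encounters. Blunt duplexes manage about a third of the tailed yield at pH 6.5, and hands-on experience suggests next to nothing at 7.5. You would need them if you were studying initiation within intact duplex, which you aren't. Go straight to the tailed design, and score as completed exchanges those wash-resistant tethers that move like a full-duplex standard.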